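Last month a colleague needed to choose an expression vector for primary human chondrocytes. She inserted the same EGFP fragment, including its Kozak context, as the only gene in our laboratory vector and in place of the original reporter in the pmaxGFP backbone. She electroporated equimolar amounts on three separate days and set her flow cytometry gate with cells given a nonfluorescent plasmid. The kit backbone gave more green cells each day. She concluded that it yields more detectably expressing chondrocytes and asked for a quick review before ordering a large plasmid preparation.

Her conclusion is sound. A win for a kit control deserves a second look when the competing plasmids encode different fluorescent proteins, even closely related ones. A dimmer reporter leaves more expressing cells hidden in autofluorescence, so its vector scores fewer positives despite equal DNA delivery. The original pmaxGFP reporter can gain an advantage in this way.

However, she removed that reporter when she made her constructs. Both plasmids carry the same EGFP, with the same translation start context, as the only gene in the message. Reporter choice cannot account for the gap, and no further cloning is needed.

The usual analysis therefore applies. She should divide the percentage for the laboratory vector by the percentage for the kit backbone within each day, do the same for intensity, and report the ratios with their spread. Pairing by day keeps changes in cell density and passage from obscuring the comparison. Her claim concerns detectable expression, which is what she measured, so she can go ahead and order the preparation.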